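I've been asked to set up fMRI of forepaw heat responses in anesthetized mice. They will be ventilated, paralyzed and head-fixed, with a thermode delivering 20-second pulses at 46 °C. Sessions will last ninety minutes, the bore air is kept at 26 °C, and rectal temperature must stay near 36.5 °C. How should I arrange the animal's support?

Flinching would be the obvious worry, but paralysis and head fixation cover that.

What I need to think about is keeping a body warm in cooler surroundings while watching only its interior. If heat escapes everywhere and returns through one small patch, that patch has to be hotter than the interior, and more so as it shrinks.

With a heated floor, my patch would be the belly. Heat nociceptors start firing around 40–42 °C, so my rest periods could contain a continuous noxious stimulus. That might suppress the paw response, though the effect on fMRI is untested.

A conventional water cradle can put the underside at 44–47 °C while the back sits near 35 °C and the rectal reading looks normal. I'll therefore suspend the mouse on a grid in a chamber with independently heated floor and shell, holding the air near 36 °C. Using fiber-optic probes calibrated in the magnet, I'll check that belly skin above the pipes, back and rectum all stay within 0.5 °C of target.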